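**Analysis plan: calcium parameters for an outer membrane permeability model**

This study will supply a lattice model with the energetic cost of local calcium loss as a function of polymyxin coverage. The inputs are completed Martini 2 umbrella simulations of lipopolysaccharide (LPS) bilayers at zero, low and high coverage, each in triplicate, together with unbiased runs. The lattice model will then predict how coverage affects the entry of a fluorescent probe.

**Rationale.** No parameter will be exported until every window has been classified as mobile or frozen. Depleted LPS headgroups can freeze together with their ions and water in Martini 2, and higher coverage lowers the depletion required. This could flip the coverage dependence passed downstream. Overlap and triplicate agreement cannot exclude it, since all replicas may freeze.

**Coordinate.** We will use ξ = N/(πr²), where N counts calcium through a smooth switching function within a transmembrane cylinder of radius 1.2 nm. Phosphates will also be counted because they tend to accompany departing ions.

**Primary screen.** Each window's final microsecond will provide separate time-averaged lateral densities for calcium, LPS core and headgroup-region water. Discrete peaks indicate immobilized beads. Water will carry the greatest weight, given the inherent slowness of LPS. The same interval will provide lipid A phosphate fluctuations, RMSF = √⟨|x − ⟨x⟩|²⟩, calculated per bead, averaged and plotted against ξ for each coverage.

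**Classification.** The unbiased, zero-coverage bilayer will define normal mobility. Freezing onset will be assigned where declining RMSF coincides with sharpening maps. Early and late trajectory blocks will establish its timing.

**Estimation.** Profiles will then be constructed with frozen ranges flagged. Fits of F = k(ξ − ξ₀)² + c near each minimum will give the preferred density ξ₀ and stiffness k, with lower stiffness denoting easier displacement.

**Decision rule.** The lattice model will receive parameters only from a range mobile at all coverages. Should that range be absent, or should stiffening parallel freezing, we will report the effects as confounded and withhold the coverage term.

**Verification and limits.** Atomistic simulations with and without peptide will undergo the same screen and test the sign of the effect, which may be small. Evidence for reversal is thin and may not extend to other compositions or force fields. Excluding frozen windows has not been validated as a correction, and some of the ordering may be physical.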